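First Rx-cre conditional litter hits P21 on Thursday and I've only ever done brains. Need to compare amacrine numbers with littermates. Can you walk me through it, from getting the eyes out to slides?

Treat it like a small brain for cryosectioning, but fix much more briefly and remove the lens. You don't need to perfuse. Before Thursday, confirm genotypes and get fresh 4% PFA in PBS, sucrose, OCT, fine forceps and spring scissors ready. Practice on spare eyes if you can.

Euthanize under your approved protocol, take a tail sample, and mark the top of each cornea with a cautery or marker. Record left or right too, so you can identify the nasal side. Press the lids back, slide curved forceps behind the globe, and lift it out with a stub of nerve, without squeezing. Puncture the cornea with a needle and fix for 10 minutes. In PBS under a dissecting scope, notch the dorsal rim, cut away the cornea and ease out the lens. Fix the eyecup for another 30 to 45 minutes at room temperature, since overnight fixation weakens many antigens.

Wash three times in PBS, then move through 10% and 20% sucrose for an hour each and 30% overnight at 4°C. Settle the cups in OCT for 30 minutes, clear any bubbles, and orient them for nasotemporal sections. Rx-cre can delete completely in nasal retina but patchily elsewhere, so dorsoventral sections may understate a loss. Mark nasal on the mold, freeze on dry ice and store at −80°C. If dissection keeps detaching the retina, leave the lens in until fixation is finished.

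Cut 14 µm sections at about −20°C onto Superfrost Plus slides, keeping those through or beside the optic nerve head. Put mutant and control on the same slide so they stain alike, and air dry for an hour. AP2α is a good broad amacrine marker, and ChAT labels starbursts. PAX6 works too, but also labels ganglion and horizontal cells.

Count blind across three or four nonadjacent full sections per mouse, expressed per millimeter of retina, aiming for about five mice per genotype across litters. Avoid picking fields, and compare nasal and temporal halves separately with the same halves in controls. Your colony's pattern may differ, so save slides to check loss of your protein, and make the best-deleted region your main comparison. Keep the second eye as a backup, or as an oriented flatmount for sparse subtypes.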